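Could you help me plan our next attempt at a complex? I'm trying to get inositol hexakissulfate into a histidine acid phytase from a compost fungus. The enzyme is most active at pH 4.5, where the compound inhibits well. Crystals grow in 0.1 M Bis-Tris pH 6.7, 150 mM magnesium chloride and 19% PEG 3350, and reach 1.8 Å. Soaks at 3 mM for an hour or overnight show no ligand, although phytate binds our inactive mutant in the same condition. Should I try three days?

Change the pH before extending the time. This analogue can lose around a hundredfold in potency over 2.5 units, and your phytate complex doesn't establish that it binds at 6.7.

Start by measuring IC50 at pH 6.7, 5.5, 4.5, 3.5 and 3.0, holding phytate constant. Choose the strongest inhibition your crystals tolerate, even if it lies well below the activity optimum.

If that means 3.0, transfer crystals into fresh 0.6 M glycine pH 3.0, 20% PEG 3350, 20% glycerol and 9 mM inhibitor for 10–25 minutes at 16 °C. Warm a 30 mM stock to 42 °C to dissolve it. You want ligand near its solubility limit and enough buffer to hold the pH. Omit the magnesium if possible, since it may interfere with binding.

For cryoprotection, raise PEG to 22% and glycerol to 30%, changing nothing else. If diffraction deteriorates, soak more briefly or lower the pH in stages. Look for the complete ligand in an omit map, orienting it by the axial sulfate.

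This recipe has narrow support, so your inhibition curves take precedence.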